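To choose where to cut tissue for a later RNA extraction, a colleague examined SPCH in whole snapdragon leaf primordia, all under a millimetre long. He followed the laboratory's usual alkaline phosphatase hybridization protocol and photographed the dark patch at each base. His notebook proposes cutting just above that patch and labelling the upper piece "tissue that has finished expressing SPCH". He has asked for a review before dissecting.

The upper piece is defined entirely by a lack of colour. Chromogenic detection can leave dispersed SPCH cells unseen, so that piece may still contain them. Before cutting, remap sibling primordia using tyramide-amplified fluorescence, followed by two days in ClearSee with 1% Calcofluor White. Search the full epidermis by confocal microscopy for granular signal inside cell outlines, alongside a sense control, and let the most distal positive cells guide the cut. Evidence for missed cells comes from one gene in one species, so this check will show whether snapdragon is affected.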